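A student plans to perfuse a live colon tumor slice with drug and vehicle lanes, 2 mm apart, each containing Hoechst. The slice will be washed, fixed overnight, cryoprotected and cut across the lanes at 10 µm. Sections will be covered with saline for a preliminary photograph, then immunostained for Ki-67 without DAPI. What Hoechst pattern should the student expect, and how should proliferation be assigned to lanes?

Model answer. Labeled and unlabeled regions will lie under one continuous liquid before their differences are recorded. Wherever a marker is still mobile and empty binding sites are nearby, such a connection can create false positives. This occurs when antibody-secreting cells are loaded together into tiny capture particles: antibody drifts to other particles, and their occupants are mistaken for secretors.

Here saline supplies the route, and nuclei between lanes supply the empty sites. The student should be prepared for broadened bands or uniform blue, which would make lightly exposed tissue look fully treated and obscure the drug's effect.

Hoechst can stay in its lanes throughout fixation and cryosectioning but spread on hydration, probably as remaining dye enters cells that are all permeable by then. Omitting DAPI gives no protection, and neither does a preliminary photograph in saline.

The slides should instead be warmed in a closed container with desiccant, air-dried in the dark and photographed without liquid or coverslip. After confirming the 2 mm spacing, the student should immunostain, align by anatomical landmarks and transfer the lane centers from the dry image. Ki-67 area per tissue area can then be compared in equal strips over drug and vehicle lanes.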